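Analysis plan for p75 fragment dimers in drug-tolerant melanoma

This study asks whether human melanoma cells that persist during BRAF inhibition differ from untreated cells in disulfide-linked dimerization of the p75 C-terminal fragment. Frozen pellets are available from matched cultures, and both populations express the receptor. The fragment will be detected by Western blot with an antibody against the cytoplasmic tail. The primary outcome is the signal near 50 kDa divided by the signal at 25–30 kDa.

The outcome is meaningful only if monomer is recovered as a band. Strictly reductant-free buffer can leave this fragment smeared and its monomer undercounted, biasing the ratio upward by an unknown amount. Aggregation is the likely but unproven cause. All compared samples will therefore receive SDS buffer with 1% β-mercaptoethanol, one fifth of the standard amount, which resolves the smear while preserving the transmembrane linkage.

Pellets will be lysed cold with protease inhibitors and 10 mM iodoacetamide. Heating and time in sample buffer will be fixed, since both influence partial reduction.

Support for 1% is limited to one laboratory's practice. Before the main analysis, one lysate will be run at 0%, 1% and 5% in lanes separated by blanks. We will accept 1% if smearing declines, monomer is distinct and dimer remains. Dimer loss will prompt a lower concentration, and residual smear a slightly higher one. The dimer must disappear on full reduction and be absent from a mutant equivalent to C257A.

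Ratios will be compared within matched pairs and reported as relative differences, alongside the exact reductant concentration.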